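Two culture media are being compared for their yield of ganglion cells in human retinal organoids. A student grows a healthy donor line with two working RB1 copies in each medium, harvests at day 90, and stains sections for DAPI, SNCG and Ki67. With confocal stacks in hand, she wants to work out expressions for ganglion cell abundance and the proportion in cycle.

A marker count sums every cell type carrying that marker. Thus S = G + C, where S counts SNCG-positive cells, G ganglion cells, and C SNCG-positive tumor-like cone precursors.

In RB1-deficient human retina, C can be large and proliferative, so recovering G requires a cone marker read in the same cell.

These organoids have functional RB1, so that population is absent and S approximates G. The ordinary calculation follows. Abundance is S divided by all nuclei, and the cycling fraction is SNCG-positive, Ki67-positive cells divided by S. Her existing stacks suffice.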